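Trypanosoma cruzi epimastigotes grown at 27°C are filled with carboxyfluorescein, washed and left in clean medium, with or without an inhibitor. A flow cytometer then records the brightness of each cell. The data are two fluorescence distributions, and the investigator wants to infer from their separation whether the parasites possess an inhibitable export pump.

As a simple model, let fluorescence decay as F = F₀ exp[−(p + k)t], where p is leakage, k is the pumping rate constant and t is time. An inhibitor removes a fraction b of pumping. With equal loading, the ratio of treated to control fluorescence is therefore exp(bkt).

When k is small, this ratio stays near one even under complete blockade. Few treated cells then exceed the control's 95th percentile, and a real pump goes unseen. Nothing requires k to be large at the growth temperature.

To raise k, load for 30 minutes and allow 30 minutes of efflux at 37°C, retaining a parallel 27°C arm to describe insect conditions. Expect severalfold more cells above the matched gate after subtracting control positives. To keep b large, use about 7.5 mM probenecid, 600 µM indomethacin or an hour's pretreatment with 40 mM azide in glucose-free PBS.

Faster pumping is only the probable explanation. Warming might change F₀ or damage cells, so measure loading and viability, and pilot both temperatures for each new strain, dye or treatment.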